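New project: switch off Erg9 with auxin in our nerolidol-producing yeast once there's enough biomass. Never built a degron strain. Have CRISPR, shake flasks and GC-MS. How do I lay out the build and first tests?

I'd use OsTIR1(F74G) with 5-Ph-IAA, because ordinary OsTIR1 can deplete Erg9 before induction and cost you biomass. Integrate it at a neutral site in your producer, under a promoter that stays active after glucose runs out, such as TEF1. Then use CRISPR to add a linker and AID*-FLAG to the C terminus of ERG9, destroying the guide site in the donor. That end anchors Erg9 in the ER, so try the N terminus if the fusion grows or degrades poorly. Sequence two clones and confirm that no untagged copy remains.

For a cheaper ligand, consider moderately expressed Skp1-OsTIR1 with 1 mM NAA. In budding yeast this fusion tends to leak less than ordinary OsTIR1 but takes hours to deplete a target, which a three-day culture can afford. Check both leak and speed with Erg9 itself.

First check that untreated clones grow and produce like the parent. Add 1 and 5 µM 5-Ph-IAA in log phase and blot at 0, 30, 60 and 120 minutes (with the Skp1 fusion, use NAA and continue to four hours). Growth will slow later than the protein falls, since existing sterols last a while.

Then run triplicate flasks with a 10% dodecane overlay, adding ligand at roughly a quarter, half and three quarters of final OD. Include solvent-only flasks and the ligand-treated parent. At 24, 48 and 72 hours, measure OD, Erg9, and nerolidol against an internal standard, plus squalene and ergosterol in saponified pellets.

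Watch farnesol too, since a rise means FPP is outrunning your nerolidol synthase. If Erg9 returns, redose. If it never clears, combine the degron with the HXT1 promoter, which turns down as glucose is exhausted.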